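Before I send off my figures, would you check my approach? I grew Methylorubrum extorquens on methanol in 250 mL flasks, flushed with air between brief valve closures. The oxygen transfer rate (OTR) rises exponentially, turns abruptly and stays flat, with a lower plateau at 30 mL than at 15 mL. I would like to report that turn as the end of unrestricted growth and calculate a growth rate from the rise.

Go ahead as planned. The plateau becomes a misleading marker when the feed holds only a few percent oxygen. The curve then rounds off over hours, probably in part because headspace oxygen falls appreciably. Your flasks received air, where that loss is usually negligible and a sharp corner is expected. Fit the straight part of ln(OTR) against time, from the end of any lag up to the turn, and report the slope as the growth rate. The turn marks the onset of oxygen limitation, as the lower plateau in your fuller flasks supports.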